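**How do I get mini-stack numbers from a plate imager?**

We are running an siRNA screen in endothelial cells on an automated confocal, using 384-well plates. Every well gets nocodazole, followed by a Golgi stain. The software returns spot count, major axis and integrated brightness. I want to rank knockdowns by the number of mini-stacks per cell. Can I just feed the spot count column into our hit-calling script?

Use the major axis column to convert spots into stacks first. Dispersed mini-stacks can persist in twos, and in endothelial cells these may make up around half the spots. Raw counts would then be a third too low, and brightness per spot about 1.5 times the per-stack value. A knockdown that merely separated pairs could look like one that made more stacks.

Keep touching pairs as single detections. For each spot of length L, compute n = max(1, round(L/l)), then rank wells on Σ n per cell. Begin with l = 0.6 μm, preferably refined by electron microscopy. Calibrate apparent lengths with known-size objects, since screening optics can blur away the difference. For signal per stack, divide summed signal by Σ n.

Export each well's dimer fraction too, and see whether hits survive modest changes in l and threshold. Inspect spots scoring three or more for poor dispersal.

Experience with pairing differs among labs. Check that your long spots are about twice as bright, and reimage controls and leading hits by super-resolution.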